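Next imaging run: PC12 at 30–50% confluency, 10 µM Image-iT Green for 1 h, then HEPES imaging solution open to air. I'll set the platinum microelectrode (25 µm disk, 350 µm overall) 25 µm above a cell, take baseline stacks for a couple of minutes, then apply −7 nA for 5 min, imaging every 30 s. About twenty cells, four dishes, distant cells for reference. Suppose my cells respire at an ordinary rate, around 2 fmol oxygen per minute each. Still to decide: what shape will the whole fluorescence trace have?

I first wonder whether the glass alone could make the cell hypoxic. It covers perhaps a couple of hundred cells, together consuming roughly 400 fmol of oxygen per minute. With sideways diffusion through a 25 µm gap, I estimate an extra central drop of only 10–20 µM from about 200 µM. The dye responds below roughly 50 µM, so that is far too little.

Is the current enough? Four-electron reduction at 7 nA removes about 1,100 fmol per minute, concentrated directly over the cell. In that confined gap, I estimate a further drop of roughly 150 µM within seconds to tens of seconds. Together with respiration, that should bring the cell to around the responsive range, though brightness will depend strongly on the gap.

I also need to remember that Image-iT Green activation is essentially irreversible, so it records accumulated hypoxia and will not follow reoxygenation.

I therefore expect a low, flat baseline with the electrode parked, then a short lag and a progressive rise during the five minutes of current. After switch-off, the signal should level out and stay elevated, apart from slow bleaching or leakage. Distant cells should remain near baseline throughout.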